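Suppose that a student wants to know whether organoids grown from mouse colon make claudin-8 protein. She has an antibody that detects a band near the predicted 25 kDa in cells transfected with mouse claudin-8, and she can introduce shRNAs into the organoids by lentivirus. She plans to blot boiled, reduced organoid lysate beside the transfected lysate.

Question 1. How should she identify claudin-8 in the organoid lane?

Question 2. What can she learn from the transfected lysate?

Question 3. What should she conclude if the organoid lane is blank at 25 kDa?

Answer 1. She should image the entire lane and find the band that falls with knockdown. This takes two independent shRNAs, in separate cultures, and a non-silencing control, all at the same stage of differentiation. She splits each lysate, boils one half, warms the other to 37 °C, and probes them together on an uncut membrane covering roughly 15 to 250 kDa. The band that weakens with both shRNAs is the one to use. If it runs high only after boiling, she should suspect aggregation and stop boiling.

Answer 2. It shows that the antibody recognizes mouse claudin-8, but it does not establish where the organoids' own protein runs. An endogenous claudin can appear at several times the mass of its transfected counterpart. Whether this one does is unknown, which is why she checks.

Answer 3. A blank at 25 kDa does not show that the protein is absent. She should look along the rest of the lane for a band that responds to both shRNAs. If none does, she should verify the knockdown by qPCR before rejecting the antibody.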